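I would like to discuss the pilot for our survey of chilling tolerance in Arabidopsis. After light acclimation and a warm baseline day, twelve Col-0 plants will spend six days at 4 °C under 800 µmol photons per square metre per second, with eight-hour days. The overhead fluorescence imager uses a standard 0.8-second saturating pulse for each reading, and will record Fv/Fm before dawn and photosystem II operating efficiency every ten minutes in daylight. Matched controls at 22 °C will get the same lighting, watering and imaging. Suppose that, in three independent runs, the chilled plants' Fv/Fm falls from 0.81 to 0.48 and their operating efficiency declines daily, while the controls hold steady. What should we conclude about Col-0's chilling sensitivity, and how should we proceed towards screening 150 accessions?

A fall from 0.81 to 0.48 in three runs is too large and consistent to be noise, so the question is what produced it. Steady warm controls argue against ageing or the lighting alone. Ordinary daytime quenching should relax during a sixteen-hour night, although sustained quenching can persist in the cold. Either that or damage would be a real loss of photosystem II efficiency.

That leaves the measurement itself. Saturating pulses count as harmless because a warm leaf quickly drains the electrons they deliver and repairs any small injury. Your plants will get 48 daytime pulses daily, nearly 290 in all, while cold slows both carbon fixation and repair.

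Could so little light matter? Assuming pulses of around 6,000 µmol per square metre per second, they add only about one percent to the daily dose, so I would dismiss total light as the problem. Their peak intensity is harder to dismiss. Each flash can push electrons into photosystem I when its acceptors are already backed up. That photosystem is known to be vulnerable in the cold and is replaced very slowly, so small injuries could accumulate, restrict electron flow and depress both of your readings. The background light may protect it by keeping its reaction centre oxidised, but nothing here establishes that.

The warm controls cannot settle this, since they show only that pulses are harmless at 22 °C. Every chilled plant was flashed, and replication would reproduce any artefact. Cold at this irradiance very probably causes real photoinhibition, but I am unsure how much of the decline it explains alone. The screen could partly rank accessions by their tolerance of flashes.

Conclude for now that Col-0 loses efficiency under cold, bright light and frequent imaging combined. Before scaling up, repeat the pilot with half the chilled plants under identical daylight but out of reach of the overhead flashes, measuring their Fv/Fm only at baseline and the end. If the groups agree, screen as planned. If the spared plants fare better, screen the 150 accessions using baseline and endpoint readings only.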